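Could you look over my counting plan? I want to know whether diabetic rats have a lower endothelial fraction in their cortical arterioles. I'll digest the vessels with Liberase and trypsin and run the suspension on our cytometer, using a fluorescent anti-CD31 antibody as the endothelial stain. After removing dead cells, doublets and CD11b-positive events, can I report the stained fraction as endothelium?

Yes. Misidentification arises in these digests when Griffonia simplicifolia lectin is the marker. After Liberase TM and trypsin, in EDTA-containing buffer, it labels rat brain arteriolar smooth muscle and spares endothelium. That result differs between labs, so lectin users should check their cells against CD31.

You are already staining CD31, which still identifies endothelium in this preparation, whatever explains the lectin's behaviour. Set your gates with the usual controls, divide CD31-positive, CD11b-negative events by live singlets for each rat, and report that as the endothelial fraction.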